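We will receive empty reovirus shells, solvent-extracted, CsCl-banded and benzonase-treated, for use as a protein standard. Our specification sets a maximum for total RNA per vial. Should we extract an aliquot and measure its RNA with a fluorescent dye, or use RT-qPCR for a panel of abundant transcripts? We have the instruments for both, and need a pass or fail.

**Best answer**

Either assay lumps the particles together with whatever purifies beside them, which causes trouble once you assign the signal a location. A chaperone recovered with stalled ribosomes, for instance, can be credited to the emerging protein when it is probably holding an exposed part of the ribosome.

Similarly, cellular RNA can survive all three of your treatments without a capsid. Calling it cargo would overstate packaging, and such a claim would need enrichment over the matching fraction from capsid-free cells.

But your limit is per vial. Some RNA may well be outside the shells, and it counts just as much there. Use the dye, since a transcript panel cannot give total mass. Extract the aliquot, read it against an RNA standard curve and compare directly with your specification.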